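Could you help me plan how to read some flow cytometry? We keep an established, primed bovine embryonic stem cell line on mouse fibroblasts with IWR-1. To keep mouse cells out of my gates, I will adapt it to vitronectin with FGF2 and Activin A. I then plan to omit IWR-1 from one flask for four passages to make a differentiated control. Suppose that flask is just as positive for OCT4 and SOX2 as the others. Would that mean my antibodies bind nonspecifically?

Matching profiles can arise because the cells really do keep both proteins. On mouse feeders, these cells lose OCT4 and SOX2 within four to five passages of IWR-1 withdrawal. In your new system they can retain them for that long, so withdrawal is an unreliable way to make a negative control.

Labs get different results here, so check your line:

1. Split adapted cells into four flasks, supplemented with 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both or neither.
2. Carry them for four to five passages, counting cells at each split.
3. Stain them together, include background controls, and use identical cytometer settings.

Expect CHIR99021 alone to cause marker loss, and IWR-1 to prevent it. That pattern shows that the cells respond, the inhibitor works and your stain can detect a loss.

If omitting IWR-1 by itself reduces growth or either marker, keep it in your maintenance medium. If only the flask with CHIR99021 alone loses the markers, accept the positive readings and use that flask as your biological negative control.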